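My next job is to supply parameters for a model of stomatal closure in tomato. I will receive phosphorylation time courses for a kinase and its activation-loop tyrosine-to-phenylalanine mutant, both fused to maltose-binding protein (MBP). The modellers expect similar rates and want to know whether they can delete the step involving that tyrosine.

Ordinarily I would divide mutant rate by wild-type rate and delete the step if they matched, but that ratio might hold for only one construct. Arabidopsis SnRK2.6 Y182F looks active with MBP and almost dead with glutathione S-transferase, for unknown reasons, while wild type works with both. To check our enzyme, I will request both fusions side by side, with equimolar wild-type and kinase-dead controls, and read a split as impairment. The step stays in the model until the mutant rescues tomato plants lacking the kinase.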